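Anyone counting tumor cells in blood would assume that CD45 means a white cell. Yet some tumor cells carry it, probably picked up from white-cell vesicles, and so are wrongly thrown out of the count.

I also read about genes taken to signify bacterial bile acid conversion. In short bowel syndrome, several turn up even when the products are nearly absent, probably from other bacteria. In both cases, a signature has more owners than expected.

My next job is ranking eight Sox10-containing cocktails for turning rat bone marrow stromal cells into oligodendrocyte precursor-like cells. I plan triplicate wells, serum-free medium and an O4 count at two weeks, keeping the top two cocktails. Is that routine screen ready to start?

O4 is my signature, and half-changed stromal cells may share it. Since I'm selecting positives, I'd overcount, as with the genes, and perhaps keep incomplete cocktails. In rat adipose cells, Sox10 alone causes O4 expression and proliferation without full conversion. For marrow, that's only a suspicion.

I'll pilot first, staining vector-only, Sox10-only and cocktail wells at two, four and six weeks, since adipose conversions take three to four to appear. Any marker widespread in either control is out. I expect that may include MBP, MOG, CNPase and O1, all detectable in untreated adipose cells. Those cells lack myelin-associated glycoprotein (MAG) and gain it unusually early on converting. If marrow agrees, I'll rank by MAG-positive cells with small somata and branches.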